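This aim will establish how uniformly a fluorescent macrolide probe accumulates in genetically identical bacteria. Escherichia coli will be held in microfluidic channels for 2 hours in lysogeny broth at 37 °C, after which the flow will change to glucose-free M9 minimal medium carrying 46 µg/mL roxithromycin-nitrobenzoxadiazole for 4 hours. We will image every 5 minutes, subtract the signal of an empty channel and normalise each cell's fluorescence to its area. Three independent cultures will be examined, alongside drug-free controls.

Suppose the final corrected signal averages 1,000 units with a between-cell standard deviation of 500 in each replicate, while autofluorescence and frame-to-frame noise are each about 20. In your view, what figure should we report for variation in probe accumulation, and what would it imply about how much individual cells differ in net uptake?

Fluorescence corrected for channel background and divided by cell area approximates the concentration of probe that each cell holds, which is the balance of entry, binding and efflux. The standard deviation divided by the mean then expresses how much cells differ, independently of the instrument's units.

Here that ratio is 500/1,000, or 50%. Independent sources of variation add as variances, so even if autofluorescence and frame noise each contribute a full 20 units of scatter, they account for only 800 of a total variance of 250,000. Removing them leaves a standard deviation of about 499. Subtracting mean autofluorescence would move the ratio only to about 51%.

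I considered whether growth could dilute the probe in some cells and make them look like poor accumulators. To generate this much spread, some cells would have to keep increasing their volume substantially through the exposure while others did not. The probe is delivered in M9 without a carbon source, however, and the flow washes out the broth, so growth should largely stop early in the four hours. Any divisions completed after the switch split area and fluorescence together, leaving their ratio about the same. The probe is also supplied continuously, so uptake carries on for hours after that residual growth. Dilution cannot plausibly explain the result.

The applicants should report a coefficient of variation of about 50% at 4 hours, giving the value for each of the three cultures. This indicates substantial, reproducible differences in net probe uptake among genetically identical cells under these conditions. A cell one standard deviation above the mean, at 1,500 units, holds about three times as much probe per unit area as one a standard deviation below, at 500. The design is sound for this aim and supports that conclusion.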